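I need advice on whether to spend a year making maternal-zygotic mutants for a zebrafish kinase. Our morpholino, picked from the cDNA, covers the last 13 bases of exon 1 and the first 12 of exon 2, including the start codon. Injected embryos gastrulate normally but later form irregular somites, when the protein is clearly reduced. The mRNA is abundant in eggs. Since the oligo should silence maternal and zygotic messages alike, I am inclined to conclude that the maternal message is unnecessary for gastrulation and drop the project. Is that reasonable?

A target that is continuous only in mature mRNA can still be partly bound in pre-mRNA, and around 12 consecutive base pairs can be enough to leave the intron in. Your oligo might therefore disrupt zygotic splicing while blocking translation poorly. Maternal message, being already spliced, would escape that effect and could support gastrulation. Little is known about how frequent or complete such retention is, so find out before deciding.

First, confirm the gene structure, by genomic PCR if needed, and count uninterrupted matches on both sides of the junction. Map any replacement oligo too. One lying wholly in an internal exon can cause skipping, even in the 5′ UTR or over the start codon.

Second, collect embryos at somite stages after injecting the dose that gives the defect. Run RT-PCR between exons 1 and 2, where retained length equals spliced length plus intron length. Add an intronic primer for a long intron. Also amplify from exon 1 to exon 3 to catch a shorter product lacking exon 2. Partial inhibition should leave both normal and abnormal bands.

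Third, exclude genomic DNA and ordinary pre-mRNA. The upper band must persist after DNase, disappear without reverse transcriptase and be stronger than in control-injected siblings. Sequence it and look for premature stop codons.

Fourth, quantify the correctly spliced message against a reference transcript. Nonsense-mediated decay can leave only a faint upper band despite a substantial knockdown.

Fifth, reproduce the phenotype with a non-overlapping morpholino and inspect splicing of close paralogues. Neither your protein measurement nor an intronless reporter rules out a splicing effect.

If splicing is altered, late protein loss is no proof that you silenced the maternal message, and the mutants remain worth considering. If it is normal, translation blocking is more credible, but confirm that protein is depleted during gastrulation before dropping the project.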